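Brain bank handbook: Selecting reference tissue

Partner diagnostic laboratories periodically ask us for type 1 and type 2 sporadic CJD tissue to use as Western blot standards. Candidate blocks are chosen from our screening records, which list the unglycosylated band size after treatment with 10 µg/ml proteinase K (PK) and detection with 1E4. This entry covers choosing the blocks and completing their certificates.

Picking the 19 kDa blocks as type 2 standards is the obvious route, but it could spread a wrong label to every recipient. Under our screening conditions, type 1 and PK-sensitive abnormal PrP can also give that band, because underdigestion can lower the apparent size with 1E4.

1. List screened blocks as "type undetermined," since the screen cannot separate these possibilities.
2. Expose matched aliquots to 0, 5, 10, 25, 50 and 100 µg/ml PK (one hour, 37 °C) to reveal which band lasts.
3. Include established type 1, type 2 and non-CJD tissue throughout. The thresholds rest on little evidence and may vary locally.
4. Read only above 25 µg/ml, usually at 50 or higher, where these controls give 21 kDa, 19 kDa and no signal. This is the main safeguard.
5. Probe with both 1E4 and 3F4 for confirmation. Certify type 2 when both show persistent 19 kDa, and type 1 when 21 kDa takes over.
6. Withhold blocks with persistent doublets, ladders or vanishing signal for further investigation, because standards must be unambiguous.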